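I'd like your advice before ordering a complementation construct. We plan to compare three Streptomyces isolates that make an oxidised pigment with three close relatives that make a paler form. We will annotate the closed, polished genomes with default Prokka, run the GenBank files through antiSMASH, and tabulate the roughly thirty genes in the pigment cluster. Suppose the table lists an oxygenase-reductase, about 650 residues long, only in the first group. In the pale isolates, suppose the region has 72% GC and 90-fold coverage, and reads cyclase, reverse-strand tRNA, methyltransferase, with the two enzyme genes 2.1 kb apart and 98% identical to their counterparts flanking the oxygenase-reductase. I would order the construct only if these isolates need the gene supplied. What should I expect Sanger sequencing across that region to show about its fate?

The tempting reading is that the pale isolates lost the gene, which would explain their colour neatly. But does the space fit a deletion? A 650-residue protein needs 650 × 3 = 1,950 bases, and the flanking genes are 2,100 bases apart. That leaves 2,100 − 1,950 = 150 bases, about right for two short intergenic gaps. A tRNA of under a hundred bases would leave nearly all that interval empty, which is odd in a Streptomyces cluster.

Could the assembly be wrong? Closed, polished genomes with 90-fold coverage make that unlikely, and 72% GC is normal for the genus. Could something have replaced the gene? Mobile elements do integrate at tRNAs, but a replacement of almost exactly the right length between 98% identical neighbours would be quite a coincidence.

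So I wonder what the annotation did. Prokka predicts tRNAs with Aragorn and, by default, discards predicted coding sequences that overlap them, even on the opposite strand. GC-rich coding DNA can occasionally resemble a tRNA, and a few substitutions could tip that call in one lineage only. A false tRNA would then erase the whole oxygenase-reductase from the GenBank file. Because antiSMASH uses the supplied gene annotations, its table would inherit the omission without confirming anything.

Might the gene be present but broken? A frameshift or premature stop remains possible, although I would usually expect annotated fragments, and it would not explain the tRNA. Nor does paleness establish loss, since poor expression, a missense change or a difference elsewhere could produce it.

I therefore expect Sanger sequencing to match your assemblies and show a full-length oxygenase-reductase gene, with the supposed tRNA lying antisense within it. I am very confident the gene's DNA is there, and fairly confident its reading frame is intact, though that would not prove activity.

I would hold the order. Before paying even for Sanger reads, translate the existing 2.1 kb interval from each pale isolate and align it with the oxygenase-reductase protein. An uninterrupted match would remove gene loss as your reason to buy the construct.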